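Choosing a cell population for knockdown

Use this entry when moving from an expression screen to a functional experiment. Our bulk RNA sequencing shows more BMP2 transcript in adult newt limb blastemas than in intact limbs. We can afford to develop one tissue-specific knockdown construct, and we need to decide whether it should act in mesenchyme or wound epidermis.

1. Postpone the choice, because both constructs could miss the source. Nucleated newt erythrocytes express BMP2, TGFβ1 and matrix metalloproteases, and their accumulation in blastema vessels can raise bulk counts.
2. Assay blood, then purified erythrocytes if it is positive, to exclude leukocytes. Detect genomic DNA with controls lacking reverse transcriptase.
3. Locate BMP2 by in situ hybridization, identifying red cells and vessel walls. Findings differ between labs, so verify the source in our animals.
4. Target the population carrying the transcript. Keep erythrocytes eligible, since their contribution may be functional.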